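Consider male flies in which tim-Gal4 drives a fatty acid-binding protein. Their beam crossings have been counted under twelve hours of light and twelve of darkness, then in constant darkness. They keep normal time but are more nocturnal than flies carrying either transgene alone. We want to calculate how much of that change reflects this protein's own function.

Define each fly's index as I = (D − N)/(D + N), using mean day and night activity within one lighting condition. In a simple additive model, let B be the baseline, G the general effect of expressing a protein, and S the specific effect.

Parental controls make no driven protein, so their expected index is B. Overexpressors have B + G + S. Subtraction gives G + S, however many flies are measured. With tim-Gal4, G can account for the entire shift while period and rhythm strength remain normal.

Isolating S therefore requires flies with B + G, meaning flies expressing an unrelated protein from the same driver:

S ≈ mean I(candidate) − mean I(unrelated protein).

This assumes similar G across lines, so use both lacZ and luciferase, matching background, copy number and ideally vector and insertion site. Record everything together, including all parental controls. The cause of G is untested and no universal size is established, so estimate it by comparing each unrelated protein with its parental controls.

Accept a specific effect only if ANOVA with Tukey's test consistently separates the candidate from both unrelated proteins and its parental controls, and UAS-only differences cannot explain the gap.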